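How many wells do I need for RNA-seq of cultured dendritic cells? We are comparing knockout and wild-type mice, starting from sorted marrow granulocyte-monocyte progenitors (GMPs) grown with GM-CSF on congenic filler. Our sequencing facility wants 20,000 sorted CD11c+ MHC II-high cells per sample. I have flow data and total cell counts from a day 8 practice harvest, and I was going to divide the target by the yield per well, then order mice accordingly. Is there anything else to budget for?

Budget for three weeks of culture. Day 8 suits dendritic cells from monocyte-dendritic cell progenitors, which peak by about day 7. Those from GMPs, mostly CD32b-positive, peak after the second week, so your calculation would overestimate the mice needed.

Replace half the GM-CSF medium every three to four days and provisionally harvest on days 16–21. That schedule rests on one laboratory's work, so count both genotypes on days 7, 14, 17 and 21. Calculate live cells × donor fraction × dendritic cell fraction among donor cells. Divide 20,000 by the yield on your chosen late day, allowing for sorting losses.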